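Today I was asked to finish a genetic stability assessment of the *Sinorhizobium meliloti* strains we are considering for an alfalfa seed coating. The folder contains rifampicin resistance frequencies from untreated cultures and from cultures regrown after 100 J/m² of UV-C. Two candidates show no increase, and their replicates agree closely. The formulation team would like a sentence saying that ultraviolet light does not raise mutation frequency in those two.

Each colony in this folder traces back to a cell that lived through the lamp and then multiplied. If the exposure killed nearly everything, potential mutants went too, while the few survivors still produced a dense culture. Close replicates don't reassure me, because all would share that loss. A response of tens of fold might be waiting at a gentler dose.

For now, my sentence has to be "inconclusive; lower doses not tested". I can't suggest that error-prone polymerases are absent, either. Bacteria can have multiple Pol V operons and still die readily under UV.

Here is what I need to do.

1. I'll grow independent cultures to mid-exponential phase and split each among 0, 2, 5, 10, 20 and 100 J/m². The low end matters most. Medium, density and depth must match, since cells shade one another.
2. I'll dilute and plate from those very suspensions immediately to get survival. Irradiating cells on agar might give a different answer.
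3. I'll let the remainder recover overnight in the dark, then count resistant and total viable cells. Their ratio is the mutant frequency.
4. For every dose, I'll divide the median frequency by the untreated median, and run a rank-based test with a multiple-comparison correction.
5. If my lowest exposure gives the largest rise or still kills heavily, I'll go below it. If no exposure kills anything, I'll inspect the lamp and look for shielding.
6. I'll take strains with and without Pol V through the same series, because some induction can occur without that enzyme.

The team will get dose, survival and induction together. I'll write "not detected" only if the series stays flat and includes well-survived low doses. Crediting any rise to one polymerase would take deletion and complementation.

This reasoning rests on limited work in *Pseudomonas*, and killing is only the likely explanation. My own curves will have to show which range suits rhizobia.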